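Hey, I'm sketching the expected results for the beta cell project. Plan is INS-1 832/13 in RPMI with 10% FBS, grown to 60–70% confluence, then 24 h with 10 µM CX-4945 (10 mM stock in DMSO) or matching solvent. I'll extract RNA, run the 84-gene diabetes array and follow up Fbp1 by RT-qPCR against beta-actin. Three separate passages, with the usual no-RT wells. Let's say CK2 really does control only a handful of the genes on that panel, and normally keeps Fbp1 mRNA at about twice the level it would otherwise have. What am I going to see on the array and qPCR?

Both of your readouts measure transcript abundance relative to reference genes, so the question is whether anything besides CK2 inhibition would move those ratios appreciably. At 10 µM for 24 hours, CX-4945 should inhibit CK2 substantially even in 10% serum, and your 0.1% DMSO is mild and matched.

The main alternative is the drug's other targets. It also inhibits CLK and DYRK kinases, so it can affect splicing and some transcription independently of CK2. To change the overall picture, that would have to shift many of these particular transcripts by around twofold. A few extra hits are plausible, but altered splicing often leaves the signal from a short amplicon little changed, and I wouldn't expect the whole panel to move. You would need CK2 knockdown or a more selective inhibitor to assign any individual hit to CK2.

The other consideration is beta-actin. If it fell twofold, it would hide your Fbp1 decrease completely. Slower growth could shift it a little, but a change that large in a day is unlikely in healthy cultures, and the array's other housekeeping genes will reveal it. If Fbp1 were unaffected by the treatment, you would see essentially the same normalised Ct in both groups.

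On your assumptions, expect most of the 84 genes to sit near the diagonal, with a handful shifted and Fbp1 among those going down. By qPCR, Fbp1 should be about half the solvent control, coming up roughly one cycle later with beta-actin steady, for a ΔΔCt near +1. Incomplete inhibition or slow mRNA turnover could leave it nearer 0.6 or 0.7 as a rough estimate, so it may just miss a strict twofold array cutoff while still showing clearly in the follow-up. Your no-RT wells should be negative or very late.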